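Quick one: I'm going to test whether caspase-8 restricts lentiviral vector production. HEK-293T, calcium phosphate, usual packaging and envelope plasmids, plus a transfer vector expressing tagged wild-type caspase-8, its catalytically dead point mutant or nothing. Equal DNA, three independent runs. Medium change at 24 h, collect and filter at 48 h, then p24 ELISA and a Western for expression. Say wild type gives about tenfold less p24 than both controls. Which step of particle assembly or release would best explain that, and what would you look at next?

Before picking a step, I need to ask whether the producer cells are still alive. Overexpressed procaspase-8 clusters and activates itself without a death ligand, and it readily drives apoptosis in 293T cells, typically within a day. Calcium phosphate delivers the plasmids largely to the same cells, so those making Gag are the ones that will die. The medium change discards early output, leaving me to collect from 24 to 48 hours, when the damage should be extensive. That could easily cost tenfold.

Does the dead mutant protect me? It doesn't, because killing also requires catalysis, so apoptosis and specific restriction predict the same pattern. Nor does a caspase band on the Western establish that the producers were healthy.

I therefore wouldn't assign any assembly or release step, since the likeliest explanation is apoptotic loss of producer cells. I'd next check detachment, annexin V and PARP cleavage at about 16, 24 and 48 hours, including floating cells, alongside cellular Gag and a cotransfected secreted reporter. I expect reporter and total Gag to fall with p24. I'd pursue a release defect only if, at a lower, nonlethal dose, supernatant p24 fell relative to cellular Gag while viability and reporter output held.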